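An embryologist would naturally assume that Smad6, a BMP inhibitor, inhibits just BMP signalling. I read that in sea urchins a slightly higher dose also suppresses targets of another signal, Nodal, probably through related machinery. A tissue that both restrain then spreads further than BMP loss could explain.

Likewise S0859, meant to lower the current across airway cells by stopping bicarbonate uptake, first raises it briefly, probably through chloride channels. A curve fitted from the moment of addition mixes the two responses. Each tool has a second route to the readout.

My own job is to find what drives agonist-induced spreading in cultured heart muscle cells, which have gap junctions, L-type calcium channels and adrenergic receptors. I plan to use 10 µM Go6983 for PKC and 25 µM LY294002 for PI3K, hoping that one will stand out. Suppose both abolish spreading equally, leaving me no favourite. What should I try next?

I would be tempted to put the kinases in series, but that trusts each label to describe everything the drug does. Any other route to spreading would be silently included. My counterpart of Nodal or the chloride channels is the L-type channel, which both drugs reportedly affect. It probably explains their block of bone cell elongation, and I suspect it could hand me a fictitious two-kinase pathway.

Unlike the airway transient, this gives me no early blip to exclude. Nor will repeats, viability or phosphorylation reveal it. Before assigning either kinase, I'll try an unrelated PKC inhibitor and wortmannin at up to 1 µM, replenishing it and checking phospho-Akt. I'll give PMA alone to activate PKC, and test nifedipine and diltiazem separately. If only the channel blockers reproduce the block, I'll measure whether my original drugs reduce calcium entry.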